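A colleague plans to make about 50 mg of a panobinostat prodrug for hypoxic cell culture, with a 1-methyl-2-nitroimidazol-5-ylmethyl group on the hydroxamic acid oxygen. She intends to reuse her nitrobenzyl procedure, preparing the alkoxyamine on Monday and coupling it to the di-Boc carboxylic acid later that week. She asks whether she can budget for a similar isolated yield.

She should not count on it. Bench experience shows that the nitroimidazole alkoxyamine is unstable, so a coupling that works for nitrobenzyl may fail here. Installing the mask last avoids that reagent. The routes have not been compared directly, but alkylating di-Boc panobinostat gives about 70–85% of the O-alkyl product at small scale.

She should stir her protected acid with carbonyldiimidazole (1.5 equivalents) in dry THF for 4 hours at room temperature, then with hydroxylamine hydrochloride (2.0 equivalents) for 19 hours. This extra step yields roughly 50–75% of isolated hydroxamic acid.

Next, she should treat 0.57 mmol of it in dry DMF (1.5 mL) with sodium hydride (1.5 equivalents) at −5 °C for 10–20 minutes, add the chloromethyl nitroimidazole (1.1 equivalents), and stir for 18 hours at room temperature. The chloride is a hazardous alkylator, and sodium hydride in DMF can run away, so the batch must stay small and unheated.

I recommend that she switch to this route and confirm the oxygen-bound methylene by carbon NMR before removing the Boc groups.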